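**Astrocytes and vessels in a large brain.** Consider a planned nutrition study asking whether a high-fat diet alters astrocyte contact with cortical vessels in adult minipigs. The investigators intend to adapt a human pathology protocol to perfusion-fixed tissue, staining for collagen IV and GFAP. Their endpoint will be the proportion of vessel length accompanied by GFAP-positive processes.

A proportion of vessel length is only as sound as the stain that supplies its denominator. Adult rat cortex illustrates the danger: after perfusion fixation, vessels wrapped in GFAP very often have stretches where collagen IV is weak or invisible, even with pepsin treatment. Unstained stretches never enter the calculation. The effect is established in rats, so for minipigs it warrants a check at the outset.

Add a third stain to sections from each diet group, choosing an endothelial marker that remains uninterrupted after retrieval. Follow vessels through confocal stacks and record how much GFAP-rich and GFAP-poor length lacks collagen IV, matching vessel size and imaging depth.

Should collagen IV prove discontinuous, begin by trying a separate vessel label, tested in minipigs for both completeness and preservation of GFAP. Mouse brain shows why each test is needed, since perfused tomato lectin can overlook around two-fifths of vessel area and fluorescent gelatin diminishes GFAP-positive area. Retain the human protocol only if the third stain confirms unbroken collagen IV under both diets.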